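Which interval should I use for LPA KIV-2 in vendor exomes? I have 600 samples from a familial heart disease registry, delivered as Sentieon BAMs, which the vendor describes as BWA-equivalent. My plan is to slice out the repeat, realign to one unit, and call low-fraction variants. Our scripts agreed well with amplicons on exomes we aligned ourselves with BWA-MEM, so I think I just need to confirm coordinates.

Your BAMs came from a different pipeline than the one you validated, and that matters even with "equivalent" aligners. The first alignment splits reads between KIV-2 and its near-identical neighbors. Realigning your slice cannot recover missing reads or remove intruders, and accuracy can fall substantially.

Group each whole BAM by read name, convert it to paired FASTQ, and remap genome-wide with your validated BWA version, options, and reference. Then use your validated interval. Evidence on which differences matter is thin, so skip remapping only if a subset run both ways gives matching calls.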